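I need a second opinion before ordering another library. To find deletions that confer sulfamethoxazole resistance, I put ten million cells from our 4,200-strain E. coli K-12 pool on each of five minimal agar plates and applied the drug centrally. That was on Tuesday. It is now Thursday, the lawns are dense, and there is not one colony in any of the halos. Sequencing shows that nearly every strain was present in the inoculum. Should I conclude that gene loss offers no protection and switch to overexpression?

Put the plates back in the incubator until next Tuesday before deciding. Deletions can protect against sulfamethoxazole, but the mutants may grow so slowly in the halo that they take about a week to show. Good coverage and five agreeing plates cannot reveal colonies that are still too small to see.

Record today's result as inconclusive. If you lack parent-only plates, start some now and compare them at the same age. Nobody has pinned down the minimum wait, so look daily. Halos still bare on day seven would mean only that this assay detected no resistance.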